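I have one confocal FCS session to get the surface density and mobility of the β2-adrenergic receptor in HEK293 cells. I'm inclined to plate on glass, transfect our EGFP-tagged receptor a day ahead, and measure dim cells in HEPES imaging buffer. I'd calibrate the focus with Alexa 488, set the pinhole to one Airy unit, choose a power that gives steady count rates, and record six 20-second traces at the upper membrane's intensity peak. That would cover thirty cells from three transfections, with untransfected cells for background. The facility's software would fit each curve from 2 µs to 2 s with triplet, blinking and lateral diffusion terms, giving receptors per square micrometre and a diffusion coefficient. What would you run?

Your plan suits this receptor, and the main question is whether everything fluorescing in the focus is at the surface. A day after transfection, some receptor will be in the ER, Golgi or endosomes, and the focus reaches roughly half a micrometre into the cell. If that pool moves, which term of the fit would absorb it? Your model has no place for diffusion inside the cell, so any fast movement would be labelled blinking and could inflate the surface count. One would expect vesicles to be too slow for that, and only measurements, still few, suggest otherwise for these receptors. Their intracellular pool tends to give a decay near 1 ms, although the carrier remains uncertain.

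A transit time depends on the size of the observation volume, whereas blinking should hardly do so. Start the session by doubling the pinhole on a few cells, then return to one Airy unit and shift the focus slightly into the cytoplasm. A fast decay that lengthens in the first test and gains amplitude in the second supports intracellular diffusion. Record your thirty cells as planned and, unless those checks favour blinking, fit slow 2D plus fast 3D diffusion with photophysics confined to microseconds. Estimate surface density and mobility from the slow component only.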